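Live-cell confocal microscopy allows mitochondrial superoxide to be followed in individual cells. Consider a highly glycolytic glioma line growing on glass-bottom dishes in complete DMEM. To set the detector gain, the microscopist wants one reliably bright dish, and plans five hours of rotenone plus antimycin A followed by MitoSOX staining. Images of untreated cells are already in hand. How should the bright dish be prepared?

Give the inhibitors in glucose-free medium. With glucose present, glycolytic cells may stay dim even at high doses, probably because glucose sustains ATP and antioxidant defenses. Inhibition and withdrawal together can produce a large signal that neither produces alone.

Rinse twice with warm PBS, then apply 0.5 µM rotenone and 100 µM antimycin A (also try 1–10 µM) in glucose-free DMEM with dialyzed serum. Stain after 4–6 hours. Because results differ among laboratories, first image vehicle and inhibitors, each with and without glucose, scoring only live cells at identical settings.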